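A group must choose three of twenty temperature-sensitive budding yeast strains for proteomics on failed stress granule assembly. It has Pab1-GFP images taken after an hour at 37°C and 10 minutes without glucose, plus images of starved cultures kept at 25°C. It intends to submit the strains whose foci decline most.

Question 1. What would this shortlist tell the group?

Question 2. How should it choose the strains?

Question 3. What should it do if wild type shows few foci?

Answer 1. The list could send strains with normal assembly to proteomics, because an hour at 37°C can itself suppress granules.

Answer 2. It should repeat the imaging after just 10 minutes in prewarmed 37°C medium and 10 of warm starvation, choosing mutants whose response drops substantially more than wild type's. Alleles needing longer can be tried for an hour at 33°C.

Answer 3. It should heat less, until shifted wild type resembles unshifted, since these timings are only lightly tested. Extending starvation lets granules resolve and slow mutants catch up.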